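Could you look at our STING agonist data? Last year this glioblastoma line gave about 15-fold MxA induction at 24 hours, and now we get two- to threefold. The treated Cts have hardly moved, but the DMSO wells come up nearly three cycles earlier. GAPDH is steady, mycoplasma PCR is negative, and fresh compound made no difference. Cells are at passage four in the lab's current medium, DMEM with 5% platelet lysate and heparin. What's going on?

Your baseline has risen. Three cycles is about eightfold more MxA in the controls, which turns 15-fold induction into roughly twofold, so the agonist is probably working as well as ever.

I'd suspect the platelet lysate first, especially if last year's cells were in FBS or a different lot. Lysate medium can itself activate IRF3 and raise IFN-beta and MxA in glioblastoma cells, so your DMSO wells may already be stimulated. This may vary by line and product, and heparin could contribute. Less likely are cell stress from overgrowth, or a changed stock with more endogenous cGAS-STING activity.

Split one flask into current medium, 10% FBS, and FBS plus heparin. Add another lysate lot if you have one. After two or three passages (the fading time is uncertain), compare MxA and IFIT1 with and without agonist at matched density, including a no-DMSO well. Express everything relative to the FBS vehicle, since normalising each medium to its own control hides the shift.

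For a quicker clue, put the current medium on cells grown in FBS. Phospho-STAT1 within 30 to 60 minutes suggests cytokine already in the medium, while a delayed response suggests the cells are making their own. Suppression by an IFNAR-blocking antibody would confirm type I interferon.

If the baseline falls without lysate, bank the adapted cells and run your assays in one FBS lot. Signalling can persist at 2.5% lysate, so don't rely on halving it. If you must keep lysate, screen lots against FBS and confirm results without it. If the baseline stays high everywhere, adapt for longer or thaw an early vial, ideally never grown in lysate, directly into FBS. Avoid pooling results across the two media in the meantime.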